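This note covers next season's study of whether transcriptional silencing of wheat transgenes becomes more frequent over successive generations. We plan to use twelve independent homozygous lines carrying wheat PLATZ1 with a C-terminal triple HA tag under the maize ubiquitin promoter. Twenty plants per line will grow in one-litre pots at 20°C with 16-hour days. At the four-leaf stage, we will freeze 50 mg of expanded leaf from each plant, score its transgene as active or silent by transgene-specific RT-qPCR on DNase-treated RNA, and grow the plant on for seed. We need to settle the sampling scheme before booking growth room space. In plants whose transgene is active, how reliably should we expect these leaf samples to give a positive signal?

I would expect an active maize ubiquitin promoter to be easy to detect in young wheat leaves, but a false negative here would be counted as silencing, so I want to consider how one could arise.

Could the sample miss the expressing tissue or stage? Native PLATZ1 may have a restricted pattern, but this copy follows a strong, broadly active promoter. Its activity varies with leaf age and stress, yet expanded leaves on young plants at 20°C should remain well above the detection limit. Fifty milligrams also provides ample RNA.

Could the product be unstable? Turnover of the protein or loss of its HA tag would not matter to an RNA assay. The transcript might be regulated through its coding region, but nothing stated suggests this, and it would have to be almost eliminated to escape RT-qPCR. Post-transcriptional silencing could lower it substantially, which bears on what a negative means, since steady-state RNA does not directly measure transcription.

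Could expression be patchy? Partial silencing might produce sectors, but a piece this size contains many cell files, and even a minority of expressing cells should give a signal. Segregation should not produce nulls in homozygous lines. Transgene-specific primers and DNase treatment address misleading positives from native transcripts and genomic DNA.

That leaves occasional extraction or reverse transcription failures, which the reference gene in a normal RT-qPCR assay would expose.

I am therefore confident that essentially every plant with an active transgene will test positive from a technically valid sample, although I cannot give a measured percentage. Keep one leaf sample per plant at the four-leaf stage and book the space as planned. Before describing silent plants as transcriptionally silenced, check representative negatives for loss of nascent transgene RNA.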